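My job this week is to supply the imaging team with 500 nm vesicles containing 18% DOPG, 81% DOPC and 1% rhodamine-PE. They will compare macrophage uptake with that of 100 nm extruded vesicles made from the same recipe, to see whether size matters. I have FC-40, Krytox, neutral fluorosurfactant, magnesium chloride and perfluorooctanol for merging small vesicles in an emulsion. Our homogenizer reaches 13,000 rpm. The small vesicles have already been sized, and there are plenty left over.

Using the leftovers for the final batch would confound size with charge. Fusion and release preserve DOPG about three times as well as DOPC or dye, so 18% going in could become about 40% coming out. Loss into the oil is the suspected reason, but I cannot predict it from charge, since the dye is anionic too. I need to measure it.

I will spend the leftovers on a pilot. At our slow speed there is less droplet surface, so I will use 3 mM lipid rather than the 5.4 mM suited to 29,000 rpm. I will include 20 mM Mg²⁺, add two volumes of FC-40 with 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant, homogenize for three minutes, and release with perfluorooctanol.

Next I will check the diameter. If I see a peak under 200 nm, I will suspect incomplete fusion and revisit the lipid load, Krytox and magnesium before going on.

Then comes the step that sets my recipe. I will get LC-MS on the leftovers and the pilot, with internal standards in both. For each lipid I will divide the standardized pilot signal by the starting signal, then divide by DOPG's result to obtain rᵢ.

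My new mix follows from xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ), with tᵢ as the requested fractions. If DOPC and dye come out at one third, I need 18/(18 + 243 + 3), or 6.8%, DOPG, with about 1.1% dye and the remainder DOPC.

That factor is only a rough guide, especially at our speed, and I have no proof that it holds at lower DOPG. I will make 5%, 7% and 10% versions and count vesicles, expecting fewer.

Last, I will rerun LC-MS and compare zeta potentials with extruded DOPG standards in one buffer. LC-MS decides, since residual Krytox or Mg²⁺ could distort zeta potential. If nothing matches, I will propose extruding both sets and accepting a narrower size range.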